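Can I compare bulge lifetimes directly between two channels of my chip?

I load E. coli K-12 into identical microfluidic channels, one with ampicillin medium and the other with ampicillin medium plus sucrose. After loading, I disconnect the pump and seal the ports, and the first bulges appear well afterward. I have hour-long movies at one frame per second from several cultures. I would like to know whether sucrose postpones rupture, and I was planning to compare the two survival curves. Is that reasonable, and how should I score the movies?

Yes, that is reasonable. Such comparisons become misleading when medium flows past the cells as they bulge. Even slow perfusion can detach bulges, which then stop growing and persist, inflating their lifetimes. That calls for a matched flow-only control and for scoring detachment as a competing outcome. Your ports are sealed before any bulge forms, so there is no current to pull one off. The channel without sucrose is already the right control, and ordinary scoring will do.

1. Fit a radius to each bulge in each frame. Your one-second interval is fast enough, since two seconds or less is the aim.

2. Define onset as the first frame above a fixed radius that you can resolve, such as 0.2 μm. Apply the same threshold in both channels. Where a cell makes several bulges, time whichever ruptures first.

3. Track the bulge until it bursts, and subtract the onset time to get its lifetime. Read its final radius from the last intact frame.

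4. List events lasting under one second separately, because your movies cannot resolve their duration.

5. If a bulge is intact when recording ends, or you lose sight of it, censor it at its last observation. Take particular care here, because if sucrose is protective, that channel will have more unfinished lifetimes. Discarding them or calling them ruptures would understate the benefit.

6. Draw a Kaplan–Meier curve for each condition, and compare them with a distribution-free test that handles censoring, such as the log-rank test. Give the difference in medians with a bootstrap interval, provided both curves fall below one half. Expect roughly exponential lifetimes, so a long tail is no surprise.

Check that the direction of the difference holds across your cultures. You can then report it as the effect of sucrose on time to rupture in your chip.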